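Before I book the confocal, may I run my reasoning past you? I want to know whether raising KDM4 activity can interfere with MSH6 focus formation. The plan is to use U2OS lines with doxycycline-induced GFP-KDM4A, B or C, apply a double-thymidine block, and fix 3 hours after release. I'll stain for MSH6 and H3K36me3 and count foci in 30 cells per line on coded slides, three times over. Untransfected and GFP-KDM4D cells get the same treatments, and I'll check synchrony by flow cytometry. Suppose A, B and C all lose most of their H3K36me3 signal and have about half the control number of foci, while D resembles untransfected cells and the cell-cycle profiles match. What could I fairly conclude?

The natural reading is that raising KDM4A, B or C interferes with MSH6 focus formation, probably by removing H3K36me3. That makes mechanistic sense, since MSH6 binds this mark through its PWWP domain, and you're fixing in S phase, when that recruitment should be evident.

What could undo it? I do wonder whether induction will give far more enzyme than a tumour ever makes. That would matter if you were claiming that the amounts found in cancers are sufficient. But you're asking whether raising the activity can interfere, and strong induction is a fair way to test that.

High expression would still mislead you if the cells were simply suffering from a load of nuclear GFP fusion protein. KDM4D speaks against that, because it's a related demethylase in the same system that acts on H3K9 and spares H3K36me3, and its foci stay normal. You'll see its GFP level as you image. Doxycycline and thymidine are shared by the controls, and matching flow profiles mean you aren't just catching fewer cells in S phase. With coded slides, a halving that recurs in three experiments is also hard to put down to scoring.

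So the straightforward reading holds. You could fairly conclude that overexpressing KDM4A, B or C, but not D, roughly halves MSH6 foci in S-phase U2OS cells, consistent with loss of H3K36me3-dependent recruitment. I'd book the confocal.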